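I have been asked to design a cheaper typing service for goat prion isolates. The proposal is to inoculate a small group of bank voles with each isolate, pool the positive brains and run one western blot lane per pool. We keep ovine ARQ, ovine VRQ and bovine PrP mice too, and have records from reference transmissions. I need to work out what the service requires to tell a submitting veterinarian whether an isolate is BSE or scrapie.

My main concern is the host. Experimental goat BSE gives scrapie-like 21K PrPSc in a substantial share of Bv109M voles. A small group could miss the 19K type, and pooling could obscure it, so I might dismiss real BSE. One mouse line would be a poor substitute if I still read size alone. The same BSE gives 21K in some tgShpIX mice, while scrapie frequently gives 19K in VRQ and bovine PrP mice.

I need to compare how well each isolate transmits in different hosts, and I need to keep the brains separate.

I will begin with our reference records. For each mouse line, efficiency is the fraction positive multiplied by a score for mean survival. The score is 1.00 below 200 days, 0.83 at 200–299, 0.67 at 300–399, 0.50 at 400–499, 0.33 at 500–599 and 0.17 beyond that. I will recalculate with every mean shifted by its standard error, and continue only if BSE keeps a wide VRQ shortfall that none of our scrapie references comes near. This matters because the shortfall is known for experimental goat BSE, and how well it carries over to natural cases or weak samples is unsettled.

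Next, I will put a single homogenate of each submission into ARQ, VRQ and bovine PrP mice and score it the same way. I am looking for VRQ efficiency roughly 0.5 or more below both of the others. Being one step below both, or far below ARQ only, is within scrapie's range.

Then I will give every positive brain its own lane. In bovine PrP mice, I expect BSE to be mostly diglycosylated and any scrapie-derived 19K to be much less glycosylated.

If the evidence disagrees, or all lines transmit poorly, I will report an inconclusive result. I will exclude BSE only when the profile and blots both indicate scrapie. I am replacing the pooled vole proposal with this three-line design.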